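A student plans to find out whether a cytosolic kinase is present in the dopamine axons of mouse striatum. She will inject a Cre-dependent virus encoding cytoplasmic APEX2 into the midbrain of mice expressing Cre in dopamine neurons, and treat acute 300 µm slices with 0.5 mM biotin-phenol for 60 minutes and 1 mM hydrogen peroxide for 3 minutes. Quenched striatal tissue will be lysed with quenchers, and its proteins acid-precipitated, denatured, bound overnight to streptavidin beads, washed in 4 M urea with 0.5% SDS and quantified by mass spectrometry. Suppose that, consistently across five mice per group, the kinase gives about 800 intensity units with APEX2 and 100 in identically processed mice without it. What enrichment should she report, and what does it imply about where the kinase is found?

The location of the enzyme gives this experiment its specificity. The virus is injected into the midbrain, and Cre restricts expression to dopamine neurons. Their cell bodies and dendrites stay in the midbrain, so the APEX2 in dissected striatum is in their axons and terminals. Biotin-phenol radicals are very short-lived and cross membranes poorly, which confines labelling essentially to the cytoplasm containing the enzyme.

Dopamine axons make up only a small part of the striatum, so it is worth asking whether kinase from the surrounding cells could generate the signal. One route would be labelling after lysis, when proteins from all the cells mix. That requires active enzyme, peroxide and surviving radicals, but the tissue is quenched first, lysed with quenchers, and then acid-precipitated and denatured. The other route would be for unlabelled kinase to reach the beads by sticking to a labelled protein. Denaturation and washing in urea and SDS disrupt such associations while leaving biotin bound to streptavidin. Neither route is a plausible source of a large, consistent difference here.

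Direct sticking to the beads and labelling by endogenous peroxidases occur in both groups, and are represented by the 100 units in the controls. The enrichment is therefore 800 divided by 100, or eightfold, which is a log2 fold change of 3. About 700 units depend on APEX2. This ratio compares labelled samples with background, so it does not measure the kinase's concentration in axons relative to other striatal cells, which may also contain it.

She should report an eightfold enrichment over APEX2-free controls, with the variation across the five mice per group, and conclude that the kinase is present in the cytoplasm of striatal dopamine axons, a compartment that includes their terminals.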